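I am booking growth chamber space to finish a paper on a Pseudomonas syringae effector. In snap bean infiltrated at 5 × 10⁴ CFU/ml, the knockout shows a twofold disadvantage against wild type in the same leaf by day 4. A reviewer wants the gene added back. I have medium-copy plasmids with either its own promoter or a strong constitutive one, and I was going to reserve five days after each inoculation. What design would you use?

Reserve at least two weeks after inoculation. Rescue from a plasmid can trail the defect so far that a useful construct shows nothing on day 4 and little or nothing on day 7.

1. Sow enough beans for days 4, 7 and 14, and name day 14 as your primary endpoint now. This timing rests on little evidence, so verify that your wild type is well into its symptomatic plateau by then.
2. Use the native promoter. Constitutive expression is no dependable shortcut, and strong expression can handicap even wild type.
3. Pair the knockout, the complemented knockout and an empty-vector control individually with wild type at 1:1. Harvest at least three replicates of each on every date, and run three experiments.
4. Measure plasmid retention by patching recovered colonies onto selective plates, instead of shortening the run for fear of loss.
5. Calculate the competitive index as output test/wild type divided by input test/wild type, and test the logs.

Show the reviewer confidence intervals for each day. Provided the knockout remains attenuated, a significantly higher complemented index indicates partial rescue if below 1, and is consistent with full rescue if indistinguishable from 1.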